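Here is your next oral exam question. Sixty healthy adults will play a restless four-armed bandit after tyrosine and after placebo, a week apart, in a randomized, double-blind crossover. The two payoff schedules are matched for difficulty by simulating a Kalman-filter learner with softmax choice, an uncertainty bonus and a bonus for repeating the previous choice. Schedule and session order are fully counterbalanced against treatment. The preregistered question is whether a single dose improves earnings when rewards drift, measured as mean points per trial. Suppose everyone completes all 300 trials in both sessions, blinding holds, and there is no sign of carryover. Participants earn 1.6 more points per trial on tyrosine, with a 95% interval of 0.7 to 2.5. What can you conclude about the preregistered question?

The measure is mean points per trial, so I would start with what can move it. Points rise when someone tracks the drifting payoffs better, but also when they explore less wastefully, stay more alert or press fewer wrong keys. They also rise with a more generous schedule or with practice. What matters is whether any of these could produce the difference without tyrosine improving earnings.

The schedules deserve a look because they were matched using a simulated learner, and people may not find them equally hard. But each schedule was played equally often under each treatment, so an easier one benefits tyrosine and placebo alike. An imperfect match could add noise, but gives neither treatment a systematic advantage. Counterbalancing does the same for practice.

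Expecting a benefit could increase effort, but blinding held. Losing poor performers or difficult trials could flatter an average, but everyone completed everything. A lingering effect of the first dose is unlikely after a week, and there is no sign of one.

That leaves alertness, motivation, choice consistency and learning itself. The score cannot tell these apart, which would matter if the claim were that tyrosine sharpens learning or changes exploration. The preregistered question, however, is about earnings, and points are the earnings. If tyrosine works by reducing careless choices, it has still raised them. Likewise, a task with stable rewards would be needed only to claim that the benefit is peculiar to drift.

The estimate amounts to about 480 extra points over a session, with an interval of 210 to 750. The whole interval favors tyrosine, although the size of the gain is uncertain by more than threefold.

I would conclude that the answer is yes: a single dose improved average earnings on this drifting-reward task in healthy adults, by about 1.6 points per trial. I am fairly confident of the direction and less sure of the exact amount, and I would report it as a positive preregistered result without making it wait on further analysis.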